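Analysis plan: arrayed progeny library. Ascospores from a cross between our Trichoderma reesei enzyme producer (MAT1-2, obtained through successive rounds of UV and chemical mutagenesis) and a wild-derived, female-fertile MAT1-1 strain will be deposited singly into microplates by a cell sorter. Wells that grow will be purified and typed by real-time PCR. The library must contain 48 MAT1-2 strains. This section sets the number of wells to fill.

The producer's history of mutagenesis means it may carry translocations and harmful mutations. These can kill some meiotic products and deplete linked alleles. The sorter deposits spores impartially, but only survivors are typed, so we will not assume 1:1 segregation.

We will first type 50–100 viable isolates from this cross, including slow growers and before any enzyme screening. Their MAT1-2 fraction is p. Frequencies among good producers will not be substituted, because a type can be enriched there while scarce overall.

The number to type will be the smallest n satisfying np − 1.645√(np(1−p)) ≥ 47.5, which gives about 95% assurance of reaching 48. If p were 0.25, we would need 234 isolates, and the conventional 96 would supply only about 24. For the final budget, we will repeat the calculation at the lower 95% confidence limit of p and divide by the fraction of wells yielding established cultures.

We will confirm assignments against fertile testers of both mating types and report the final fraction, with its binomial interval, beside the planning value.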